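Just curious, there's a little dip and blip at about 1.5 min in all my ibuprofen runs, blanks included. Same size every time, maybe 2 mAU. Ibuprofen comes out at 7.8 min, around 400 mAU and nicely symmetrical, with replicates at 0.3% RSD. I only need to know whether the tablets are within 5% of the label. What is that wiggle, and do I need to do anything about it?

That is almost certainly the injection disturbance at the column's dead time, often called the solvent front, and you don't need to do anything about it.

Each injection sends through a small plug of liquid that differs a little from the mobile phase. When it reaches the flow cell, the changes in absorbance and refractive index produce a dip and a blip. It appears in your blanks and stays the same size because you inject the same volume of the same solvent each time. The timing fits too, since 1.5 min is about the dead time of a 150 × 4.6 mm column at 1 mL/min.

Your own numbers show that it is harmless:

- Ibuprofen elutes more than six minutes later, so the wiggle contributes nothing to its area.
- The retention factor is about 4.2, comfortably within the usual range of 2 to 10.
- A symmetrical peak with 0.3% RSD gives you ample precision for a 5% limit.

If you're curious enough to spend one injection on it, inject some mobile phase taken from the reservoir, and the wiggle should shrink or nearly vanish. If it clutters your reports, turn integration off for the first 2.5 min or so.

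For the label comparison, your effort is better spent on preparation, where errors won't show up in replicate injections:

- Weigh and powder a representative number of tablets, typically 20, and calculate back to the average tablet mass.
- Extract two or three separate portions, and let the flasks cool after sonication before making up to volume.
- Discard the first few milliliters of filtrate, in case the filter adsorbs any drug.
- Correct for the purity of your standard, and check it against a second weighing.

If the independent preparations agree within about 1 to 2%, go ahead and report the mean as a percentage of label claim.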